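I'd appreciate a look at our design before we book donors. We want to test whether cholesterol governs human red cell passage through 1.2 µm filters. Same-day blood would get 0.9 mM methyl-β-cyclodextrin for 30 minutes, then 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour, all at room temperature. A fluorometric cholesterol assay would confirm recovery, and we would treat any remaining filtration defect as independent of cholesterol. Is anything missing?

Your add-back dose and time stand out. After that depletion, they restore cholesterol content fully, yet the cholesterol-enriched domains at the rim stay missing and filtration remains about as poor as in depleted cells. Expect little or no rescue. You couldn't call the remaining defect independent of cholesterol, because its distribution would still be abnormal.

Change your definition of recovery first: content and filterability must both be back at untreated levels. Measure both for every donor in untreated, depleted and repleted aliquots, and in a fourth given a cyclodextrin–cholesterol mixture that doesn't shift content. Keep using same-day blood, since about two weeks refrigerated in EDTA reduces both domains and filterability.

Should the fourth aliquot filter poorly, look into your reagent and handling. Should it filter normally while the repleted cells regain only their cholesterol, write that add-back restored content but not filterability. A different add-back dose or duration is then the first thing to try, though it is unproven. Count rim and central domains separately in live cells as you vary it, and adopt a regimen as your rescue only if it restores both content and filtration.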